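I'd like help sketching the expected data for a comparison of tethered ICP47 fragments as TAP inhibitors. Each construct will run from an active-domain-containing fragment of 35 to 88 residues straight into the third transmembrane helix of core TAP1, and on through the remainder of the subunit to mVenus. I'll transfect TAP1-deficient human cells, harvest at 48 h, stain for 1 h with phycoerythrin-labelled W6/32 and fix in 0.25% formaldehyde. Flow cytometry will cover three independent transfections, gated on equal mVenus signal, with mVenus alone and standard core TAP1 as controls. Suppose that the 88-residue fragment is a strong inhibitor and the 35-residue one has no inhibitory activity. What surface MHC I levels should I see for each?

Expect low surface MHC I with both constructs, close to the mVenus-only level. Only standard core TAP1 should restore strong W6/32 staining.

The inactive 35-residue fusion would restore MHC I only if its TAP1 portion still worked. An extension on the intact core's cytosolic N-terminus could well be tolerated, but your junction is at the third transmembrane helix of the core. That removes the elbow helix and the first two of its six membrane helices, which help form the translocation pathway and pack against TAP2. The remainder is very unlikely to assemble into a working transporter. These cells have no other TAP1, so peptide supply will fail whichever fragment is attached. Gating on equal mVenus matches expression without establishing function, and the inactive fragment will look as inhibitory as the 88-residue one.

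Rebuild the fusions on the N-terminus of complete core TAP1, and confirm that an unrelated tether of similar length permits rescue. You should then see high MHC I with the 35-residue fragment and low MHC I with the 88-residue one.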